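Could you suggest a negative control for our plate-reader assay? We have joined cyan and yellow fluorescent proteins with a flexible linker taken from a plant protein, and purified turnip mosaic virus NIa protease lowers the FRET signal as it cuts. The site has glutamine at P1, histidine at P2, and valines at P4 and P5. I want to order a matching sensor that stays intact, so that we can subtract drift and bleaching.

The usual control replaces only the P1 glutamine with alanine, but yours might still be cut, so you would subtract real signal. Slide the cut one residue upstream. Your P5 valine becomes P4 and the new alanine becomes P1′, satisfying two strong NIa preferences even without glutamine.

Change both P2 and P1 to alanine, then recheck registers one or two residues either way. The shift is inferred from a single protein, so incubate all three sensors with active and inactive protease, and choose a control that gives no fragments on a gel.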